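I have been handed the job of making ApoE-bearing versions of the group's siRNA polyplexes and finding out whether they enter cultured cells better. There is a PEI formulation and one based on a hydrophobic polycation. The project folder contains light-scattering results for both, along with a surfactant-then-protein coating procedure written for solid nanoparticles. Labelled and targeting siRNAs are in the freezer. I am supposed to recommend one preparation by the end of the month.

A rushed recommendation could crown a preparation that delivers nothing. If I borrowed the polysorbate 80 precoat and ranked by bound protein, I would favour the very treatment that can wipe out polyplex uptake. Normal diameter and charge would give me no warning. The complexes might come apart in medium, although that is unproven, and using less surfactant is no dependable escape. I will let ApoE adsorb onto bare complexes.

First I need the polymer mass. In picograms, it equals pmol siRNA × nucleotides per duplex × N/P × mass per protonatable unit. For PEI I will use 43 g/mol and begin at N/P 7. The polymer goes into the siRNA in 10 mM HEPES at pH 7.2. After 30 minutes I will bring ApoE to 12.5 µg/mL and allow an hour at room temperature, varying that provisional concentration in later uptake runs.

The cells will make the decision. In 24-well plates, they get 50 pmol labelled siRNA per well for 24 hours without serum. Each polymer needs an uncoated partner at matched volume, and free siRNA sets the floor. I will add trypan blue before cytometry so that sticky hydrophobic complexes on the surface do not count as internalized. Parallel wells will measure knockdown. Any surfactant someone wants included must first pass an uptake test without ApoE.

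For binding, I will spin a separate preparation down twice, at 12,500 g for 10 minutes each time, and compare it with an ApoE standard by SDS-PAGE.

I anticipate little improvement for PEI, and perhaps no visible band. The hydrophobic carrier is likelier to hold the protein and gain substantially. Those expectations rest on narrow evidence, so my plates must confirm them. A receptor claim would need competition with receptor-associated protein, and I will not promise better brain delivery, since adsorbed ApoE may be lost in blood.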